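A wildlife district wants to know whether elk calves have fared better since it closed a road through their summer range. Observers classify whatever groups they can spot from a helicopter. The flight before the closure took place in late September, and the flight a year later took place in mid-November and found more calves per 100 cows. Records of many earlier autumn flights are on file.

Observers see a fraction p of mothers and q of other cows. With M mothers, each with one calf, and N others, the observed ratio is pM/(pM + qN).

Calf deaths lower M. But if mothers join visible groups late, which is plausible though untested, p/q rises and can outweigh those deaths. November's ratio therefore need not be conservative.

Approximate the net drift from earlier flights as ratio = a + b × day + c × year, fitting growth and decline periods separately. Subtract b × (days later in the season) from November's ratio. Repeat at both confidence limits of b, include sampling error, and claim improvement only if it persists.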